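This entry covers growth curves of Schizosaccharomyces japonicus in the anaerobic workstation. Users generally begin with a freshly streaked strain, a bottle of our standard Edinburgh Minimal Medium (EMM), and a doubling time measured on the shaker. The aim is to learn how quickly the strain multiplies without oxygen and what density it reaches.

Simply carrying EMM cultures inside assumes growth will continue. Near-aerobic rates are possible at 37 °C, but findings differ between labs, and the cause remains unknown.

1. Purge EMM of oxygen. Omit sterols, because hopanoids replace them.
2. Preculture anaerobically in it through exponential phase to dilute lipids made in air.
3. Reinoculate and measure growth at your intended temperature, since success elsewhere is no guarantee.
4. Include aerobic EMM and anaerobic yeast extract with supplements (YES) to identify medium-specific failure.
5. If only those controls grow, adopt YES or buffered, supplemented yeast nitrogen base, since both support anaerobic growth.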